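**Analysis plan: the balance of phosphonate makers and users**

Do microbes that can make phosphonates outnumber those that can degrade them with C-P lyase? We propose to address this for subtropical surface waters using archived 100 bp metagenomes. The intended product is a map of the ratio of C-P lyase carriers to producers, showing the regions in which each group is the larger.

The obvious first calculation is normalized phnJ divided by normalized pepM, with one marker for each process. Its weak point is the numerator. Short-read phnJ estimates are around ten times those from phnI in much of the surface ocean, although the genes nearly always co-occur in reference genomes. Residue curation and individual identity thresholds leave that difference in place. A ratio of 3 by one subunit could thus be 0.3 by another, reversing our answer. We will therefore proceed as follows.

1. We will count phnI, phnJ and phnM for degradation. For production we will count pepM and confirm it against aepY, which tracks it closely in surface water.
2. Every gene's hits will be divided by its length and its average copy number among carriers. The result will then be divided by the mean length-adjusted hits of recA, atpD, tufA, gyrB and hsp70.
3. Before forming any ratio, we will examine whether the three lyase genes agree in abundance, best-hit taxonomy and regional trend in the same samples. This step determines what can be mapped.
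4. Where a surplus traces to one lineage, about 100 of its reads will be searched against a general protein database. We will also inspect its genomes for the partner genes and our references for their inclusion.
5. We will first try removing verified false hits or adding omitted references, then repeat the counts and comparison. Because this remedy is unproven, corrected counts must pass step 3 as well.
6. We will calculate three ratios per sample, one for each lyase subunit. None will be preferred for being lowest, as it is unsettled which gene reflects true prevalence.

The map will show a single ratio only where the subunits agree and aepY supports pepM. Other sites will display every gene's estimate, and wherever the ratios fall on both sides of 1, we will mark the balance as unresolved.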